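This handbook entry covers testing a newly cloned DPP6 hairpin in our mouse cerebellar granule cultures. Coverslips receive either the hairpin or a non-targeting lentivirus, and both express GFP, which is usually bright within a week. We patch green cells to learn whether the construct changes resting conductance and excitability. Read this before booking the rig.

1. Book the rig for days 14–18, counting from plating. Bright GFP does not show electrical maturity. These neurons settle at about two weeks, and recording at days 8–10 can make a good construct look useless.

2. Arrange feeding and spare coverslips to last until day 18. Never start sooner to gain cells, because neither same-day controls nor dividing by capacitance can supply an undeveloped effect.

3. Verify maturity in non-targeting cells. Require strong repetitive firing without sodium channel blockers, plus resting potential and input resistance that hold steady across days.

4. Whenever the culture protocol changes, sample both groups around days 10, 14 and 18 before choosing dates. The evidence for our window is thin, and the size of the early underestimate is unknown.

5. Alternate the groups so that drift affects them equally. Measure G = ΔI/ΔV with small steps near rest.

6. Look for depolarisation, higher input resistance and lower threshold current with unchanged capacitance. Confirm by rescue with hairpin-resistant DPP6 to exclude off-target effects.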